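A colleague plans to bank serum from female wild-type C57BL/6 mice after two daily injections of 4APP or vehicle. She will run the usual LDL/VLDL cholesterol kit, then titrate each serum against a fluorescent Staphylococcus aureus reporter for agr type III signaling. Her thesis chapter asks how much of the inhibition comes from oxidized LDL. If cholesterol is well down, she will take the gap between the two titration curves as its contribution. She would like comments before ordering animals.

Add a measurement of oxidized LDL per volume of plasma in both groups. The gap between the curves can speak to its contribution only if the groups differ in how much they contain, and the cholesterol kit cannot establish that.

In this mouse model, LDL/VLDL cholesterol drops to half after 4APP, but a given amount of isolated LDL protein comes with almost twice as much oxidized lipid. On paper, the two changes about cancel, so the total appears to be preserved. Serum inhibition of type III signaling also stays intact. As written, the plan could assign oxidized LDL a contribution of zero without having lowered it.

The addition takes five steps.

1. At the same bleed, she should set aside plasma with antioxidant from every mouse.
2. She should use a plate that captures apolipoprotein B (apoB), with the E06 antibody to detect oxidized phospholipids.
3. She should run serial dilutions, choose one that is linear for both groups, and load the same volume throughout. A saturated plate binds similar amounts of apoB from every sample and so reports only oxidation per particle.
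4. She should report the signal per plasma volume, trying it as her first criterion for depletion. Dividing by apoB would erase the very change in particle number that the drug causes.
5. She should set the percentage decrease in signal beside the percentage decrease in cholesterol. If the former is clearly smaller, cholesterol gives an inflated picture of depletion in her animals.

To obtain serum with weaker type III inhibition, she should include Nox2-null mice, whose already reduced activity falls further with 4APP. Each genotype needs its own vehicle group, since the knockout has other defense defects. Adding back oxidized LDL restores inhibition, whereas equimolar native LDL does not, which gives her a specificity control.

I recommend ordering the animals once these changes are in the protocol.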